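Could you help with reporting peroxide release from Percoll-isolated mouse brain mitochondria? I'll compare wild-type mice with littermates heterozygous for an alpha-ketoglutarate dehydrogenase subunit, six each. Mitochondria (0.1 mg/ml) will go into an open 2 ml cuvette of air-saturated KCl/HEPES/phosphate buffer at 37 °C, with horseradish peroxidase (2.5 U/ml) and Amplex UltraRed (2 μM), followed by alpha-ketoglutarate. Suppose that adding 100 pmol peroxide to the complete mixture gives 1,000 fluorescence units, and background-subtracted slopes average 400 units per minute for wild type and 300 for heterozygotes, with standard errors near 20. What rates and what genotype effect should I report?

Report 200 ± 10 pmol H₂O₂/min/mg protein for wild type and 150 ± 10 for heterozygotes (mean ± SEM, six mice each). Release is 25% lower in the heterozygotes, a difference of 50 pmol/min/mg with a 95% confidence interval of roughly 20 to 80.

Your calibration gives 10 fluorescence units per pmol, so the slopes correspond to 40 and 30 pmol/min. Each cuvette holds 2 ml at 0.1 mg/ml, or 0.2 mg of protein, and dividing by that gives the rates above. Because you added the standard to the complete mixture, it already allows for quenching and scattering by the mitochondria. The cuvette contains 4 nmol of probe, of which only about 1% is used per minute, so initial slopes over a few minutes should be sound.

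Taking the standard errors as variation between mice, the standard error of the difference is about 14 pmol/min/mg. An unpaired test then gives t of about 3.5 on 10 degrees of freedom, with P near 0.005. Calculate the final figures from the individual animals.

Air-saturated buffer holds roughly 200 μM oxygen, several times the level in brain, and one might wonder whether that or the simple salt medium shapes the result. Both can influence absolute rates, but to create this difference they would have to act differently on the two genotypes. Here both receive the same buffer, substrate and oxygen, and the heterozygotes are expected mainly to have less of the same enzyme, so there is little reason to expect that. The direction also fits, since the dehydrogenase complex both generates peroxide itself and supplies NADH to the respiratory chain.

You could write: “In air-saturated buffer at 37 °C, alpha-ketoglutarate-supported H₂O₂ release from isolated brain mitochondria was 25% lower in heterozygotes than in wild-type littermates (150 ± 10 versus 200 ± 10 pmol/min/mg protein).”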